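When is a measurement too late? Monkey blood cells exposed to inactivated virus make interferon-alpha quickly, and staining detects only what is trapped after secretion is blocked. Block late, and a species with a brief response seems barely to respond.

Similarly, blocking protein synthesis holds back the induction of some genes, whose transcripts then catch up, probably through stress signalling and lost repressors. A late sample wrongly suggests that they never needed new protein. In both cases, an early event leaves little trace at the endpoint.

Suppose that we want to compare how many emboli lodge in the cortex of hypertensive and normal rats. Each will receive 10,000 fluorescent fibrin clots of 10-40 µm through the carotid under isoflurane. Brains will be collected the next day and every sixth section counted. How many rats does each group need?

This plan also reads an early event after time enough to erase it. Lodging corresponds to the interferon burst, and clot clearance to its shutdown, so both groups will be undercounted. Although such clots last for days in mice, in rats they can vanish from vessels and parenchyma within 24 hours. No sample size rescues a comparison of zeros.

1. Pilot collection immediately and at 1, 3, 6 and 24 hours.
2. Co-inject a low, known dose of differently coloured polystyrene beads, which persist for days, to verify delivery.
3. Calculate group size from the variation in the earliest counts, allowing for failed injections, and collect the main groups at that time.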